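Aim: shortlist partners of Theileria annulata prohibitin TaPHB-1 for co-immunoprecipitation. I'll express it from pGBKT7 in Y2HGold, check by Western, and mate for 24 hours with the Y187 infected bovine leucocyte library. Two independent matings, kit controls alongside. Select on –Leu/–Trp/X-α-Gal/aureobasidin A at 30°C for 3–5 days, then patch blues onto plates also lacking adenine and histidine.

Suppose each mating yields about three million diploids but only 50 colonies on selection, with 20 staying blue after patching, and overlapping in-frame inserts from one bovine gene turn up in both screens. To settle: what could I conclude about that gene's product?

Let's imagine this gene fails at co-immunoprecipitation although our controls looked fine, and work backwards. Could the bait have activated the reporters alone? Neither the Western nor the kit controls would tell us, but our counts do. An autoactivating bait would give thousands of colonies or a lawn, whereas we have about one per 60,000 diploids. Sporadic background would also be unlikely to deliver overlapping, in-frame inserts from one gene twice.

The other blind spot is the prey, which might activate the reporters itself or bind the Gal4 DNA-binding domain. That would recur in both matings and could pass all four reporters. Such preys are common enough to check for, but nothing here points to one, and a shortlist is meant to tolerate some. We can cheaply rescue the plasmid and retest it against TaPHB-1, empty pGBKT7 and the lamin bait, expecting growth and colour only with TaPHB-1.

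So we can conclude that the product is a reproducible candidate partner in yeast and belongs high on our co-immunoprecipitation list, with the shared insert region probably containing the binding site. Whether the two proteins associate in infected leucocytes is what that next experiment will test.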